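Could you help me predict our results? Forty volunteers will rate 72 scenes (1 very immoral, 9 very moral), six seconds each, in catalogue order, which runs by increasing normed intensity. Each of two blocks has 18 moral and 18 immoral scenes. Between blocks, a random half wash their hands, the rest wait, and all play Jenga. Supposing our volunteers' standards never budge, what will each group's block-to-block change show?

My first thought is that fixed standards should give no change. But before-and-after comparisons were built for repeated items or matched forms, and they rely on both sets being equally extreme. These sets aren't. Catalogue order puts the milder moral and immoral scenes in block one and the stronger ones in block two.

Is that difference big enough to matter? Splitting a ranked list separates the halves as much as possible, so it would be negligible only if the norms barely varied or intensity were unrelated to moral extremity. Both seem unlikely. I also wonder whether the ends of the scale could hide it, but that would require even the mildest scenes to score near 1 or 9.

So I expect both groups to become more extreme by about the same amount, with moral scenes moving towards 9 and immoral scenes towards 1, although nobody's standards have moved. Pooling the categories could cancel these shifts and misleadingly show no change. The washing-minus-waiting difference should be about zero, and randomisation keeps that comparison valid. To interpret either group's own change, I would match the blocks on normed intensity and counterbalance the sets.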